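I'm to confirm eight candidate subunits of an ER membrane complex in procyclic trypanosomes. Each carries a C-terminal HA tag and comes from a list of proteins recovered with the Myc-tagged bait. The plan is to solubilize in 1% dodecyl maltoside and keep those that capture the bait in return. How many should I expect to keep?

One test decides everything here, so any real member unsuited to it goes uncounted. Immunologists meet this with one subset of Thetis cells: requiring the usual identifying marker loses members that express too little.

My equivalent is a subunit that co-precipitates only one way, perhaps through a hidden tag. I can't predict a number, but I could lose most real members. Experience differs among labs, so I must check here.

I'll give reverse failures no veto. Native gels come first, with untagged cells to expose any anti-HA background near 720 kDa. Reproducible co-migration plus specific recovery in either direction earns acceptance. Where a band is absent, I'll lower the detergent stepwise before retagging or demoting anything, since it can strip individual subunits.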